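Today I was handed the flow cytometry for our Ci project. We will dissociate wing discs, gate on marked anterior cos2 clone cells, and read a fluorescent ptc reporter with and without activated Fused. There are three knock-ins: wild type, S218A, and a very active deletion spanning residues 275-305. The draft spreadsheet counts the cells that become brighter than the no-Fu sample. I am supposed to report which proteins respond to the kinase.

I should start with what each protein has lost. One lacks S218, and the deletion removes S286/T294. Without Cos2, I expect Fu to raise wild type but leave these variants unchanged or lower them. The deletion's high activity doesn't exempt it, and it could still respond strongly with Cos2 present. Counting only brighter cells would miss both facts.

I'll therefore request smo and smo cos2 clones, each with and without Fu, using dose-matched knock-ins as the only Ci. I'll divide clone fluorescence by that of wild-type border cells from the same run, subtract the no-Fu value from the Fu value, and test two-sided across independent preparations. Wild type must rise without Cos2, or I can't trust the kinase.

I also need intact discs, stained for full-length Ci and Engrailed to check abundance and reporter saturation. Before calling anything unresponsive, I'll compare its border with and without Fu kinase activity. Support for the inhibition is thin, so these matched samples are my check, and the deletion needs confirming with point mutants.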